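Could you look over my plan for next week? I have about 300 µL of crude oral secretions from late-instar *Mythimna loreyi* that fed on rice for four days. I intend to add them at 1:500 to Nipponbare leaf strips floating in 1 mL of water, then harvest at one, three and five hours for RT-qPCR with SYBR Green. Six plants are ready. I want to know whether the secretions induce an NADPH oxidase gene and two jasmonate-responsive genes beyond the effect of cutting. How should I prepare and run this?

Your crude secretions are suitable for this experiment. The time to worry is when H2O2 from leaf strips is measured with luminol, since this material suppresses the light even at 1:500 and can make responding tissue look inactive. For that purpose, you would dialyze it through a 3.5 kDa membrane and follow the response to the retained fraction at 1:100 for several hours. You are measuring transcripts in purified RNA, however, and no luminol reaction is involved, even for the oxidase gene. Go ahead in the usual way.

1. Thaw the secretions on ice if frozen, and clear the debris. Ten minutes at 14,000 × g and 4°C is reasonable. Store spare aliquots at −80°C.
2. Cut equal-sized strips and distribute those from each plant across all treatments and harvest times. Each plant is one biological replicate.
3. Rest the strips on water overnight so that the response to cutting subsides.
4. Harvest an untreated set. Then add 2 µL of secretions per 1 mL final volume to the treatment wells, and the same amount of water to the controls.
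5. Collect both groups at one, three and five hours. Rinse and blot the strips quickly, then freeze them in liquid nitrogen.
6. Extract RNA, treat it with DNase, check its quality, and reverse-transcribe equal amounts.
7. Run your targets alongside two reference genes that are stable under the treatment. Include no-template and no-reverse-transcriptase controls, and check primer efficiencies and melting curves.
8. Subtract the mean reference Ct from each target Ct to obtain ΔCt. Subtract the ΔCt of the water control from the same plant and time to obtain ΔΔCt. With efficiencies near 100%, fold change is 2^(−ΔΔCt). Do the statistics on the Ct scale, keeping samples paired by plant.

The matched controls account for cutting and handling. Using whole secretions also preserves any small elicitors that dialysis would remove.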